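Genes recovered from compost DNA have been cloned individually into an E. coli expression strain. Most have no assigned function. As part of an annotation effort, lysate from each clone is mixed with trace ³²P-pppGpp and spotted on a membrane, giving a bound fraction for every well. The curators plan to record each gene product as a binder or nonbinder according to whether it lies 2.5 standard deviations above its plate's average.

A quick annotation could label selective binders as nonbinders because of what shares their plate. To see why, approximate a weak signal as host background plus the cloned protein's contribution plus noise. Subtracting the plate mean leaves a selective clone with an excess d.

Let g² be the plate variance arising from host and cloned GTP-binding proteins that capture pppGpp, and let s² be the remainder. If these are independent, Z = d/√(g² + s²). A large g can therefore hide real binding.

Unlabeled GTP raises the apparent Kd at shared sites by the factor 1 + [GTP]/Kd(GTP). This should shrink g while preserving the selective signal, moving Z toward d/s. The clones that benefit most are among the apparent negatives, so retesting only positives cannot find them. Meanwhile, true binders of both nucleotides lose their signal.

It follows that all clones need two measurements, with no competitor and with 100 µM GTP. Standardize each plate and condition separately, without added controls, and pursue anything exceeding 2.5 in either.

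This explanation is plausible but not directly tested. Check whether your raw spread narrows, and measure purified-protein binding before annotating.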